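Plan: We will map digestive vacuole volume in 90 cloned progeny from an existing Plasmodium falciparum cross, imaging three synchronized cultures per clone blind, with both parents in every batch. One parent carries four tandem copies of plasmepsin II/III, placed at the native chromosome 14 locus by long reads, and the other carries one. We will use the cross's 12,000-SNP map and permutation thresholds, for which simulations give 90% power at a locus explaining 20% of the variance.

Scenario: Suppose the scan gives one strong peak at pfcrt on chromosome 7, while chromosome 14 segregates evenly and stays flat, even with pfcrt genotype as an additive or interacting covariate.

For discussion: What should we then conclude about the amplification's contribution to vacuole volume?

Our SNPs tell us which parent supplied each clone's stretch of chromosome 14, but they do not count its plasmepsin copies. The flat scan speaks to the amplification only if those two things still travel together. Tandem arrays can shrink by recombination during meiosis or later culture, and if extra copies carry a cost, growth without drug would favor the clones that lose them. A clone could have every flanking SNP from the four-copy parent and only one copy left.

The long reads rule out our looking at the wrong chromosome, but they describe the parent rather than the progeny we will image. Even segregation rules out a shortage of either haplotype, yet it would look just the same if many arrays had collapsed. Blind imaging, synchronization and parents in every batch make it unlikely that scoring, stage or batch noise buried a large effect, and the pfcrt peak would show that we can map this trait. The covariate scans also make masking by pfcrt less likely, although with about 22 clones per genotype combination, our power for interactions is modest.

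Our 90% power figure likewise assumes that the marker stands in for the causal variant. If half the clones with the amplified parent's haplotype had dropped to one copy, the difference between haplotypes would halve, and the variance they explain would fall to roughly a quarter. We could easily miss that. We don't know that such loss has happened, but it is plausible, and nothing in the plan would reveal it.

We should conclude that the pfcrt region affects vacuole volume and that the chromosome 14 haplotype has no detectable effect, leaving the amplification open until we count copies. We can do that by digital PCR on DNA from the cultures we image, then fit volume against measured copy number with pfcrt in the model. If the arrays are intact, or vary widely with no trend in volume, we can be fairly confident that the amplification has no large effect in this cross. If most have collapsed, the cross has not tested it.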